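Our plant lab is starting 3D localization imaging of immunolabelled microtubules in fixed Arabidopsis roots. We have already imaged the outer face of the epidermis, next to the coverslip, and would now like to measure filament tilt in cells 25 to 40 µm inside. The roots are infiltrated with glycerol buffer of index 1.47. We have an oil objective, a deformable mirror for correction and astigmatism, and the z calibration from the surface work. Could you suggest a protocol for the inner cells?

The main change is to use stronger astigmatism for deeper cells. Correction leaves some higher-order spherical aberration, which makes deep spots less elliptical. Your surface settings would underestimate height differences and make tilted filaments look flatter. A fresh calibration would not recover the precision.

Choose the strength by simulating the point spread function at each depth d. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns is 1.47, ni is your oil's index and ρ is normalized pupil radius, with NAρ below ns. After refocusing, subtract just the modes your mirror handles. Fit spots at several astigmatism amplitudes and select the one whose curve of width difference against z matches your surface calibration.

At each cell, measure depth, pre-correct spherical aberration, optimize the mirror and add the selected amplitude. Acquire overlapping planes, correcting drift and focal shift before measuring tilt.

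This approach comes from brain slices, and cell walls may add aberrations the model omits. Check first that known stage steps, scaled for focal shift, are recovered inside the root.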